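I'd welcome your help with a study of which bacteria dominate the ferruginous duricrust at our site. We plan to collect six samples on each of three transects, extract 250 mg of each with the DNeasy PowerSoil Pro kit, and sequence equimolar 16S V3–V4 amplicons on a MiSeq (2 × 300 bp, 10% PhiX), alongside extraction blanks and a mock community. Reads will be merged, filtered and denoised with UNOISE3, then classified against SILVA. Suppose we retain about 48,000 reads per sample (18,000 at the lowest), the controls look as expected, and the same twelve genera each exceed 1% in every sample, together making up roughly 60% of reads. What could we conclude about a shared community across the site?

Shallow sequencing could make rare genera appear absent, but the claim concerns abundant ones. Even at 18,000 reads, a genus at 1% contributes about 180 reads, with a counting error of roughly 7% of that figure. Greater depth would lengthen the list of rare taxa without removing the twelve.

Handling could also manufacture similarity. Sampling and crushing tools can transfer material, while tubes, buffers, columns and PCR reagents can contribute DNA. This matters because bead beating exposes iron oxide surfaces that bind DNA, potentially lowering an already modest yield. However, reagent contamination sufficient to supply 60% of every library should be conspicuous in the blanks. Tools escape that control, but ordinary carryover is unlikely to dominate all eighteen samples. Equimolar pooling hides differences in biomass without changing proportions within samples, PhiX reads are removed, and index misassignment on the necessary scale would show in the mock community.

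The remaining concern is which DNA gets represented. Beads break some cells more readily than others, and lysis buffer can release old, mineral-bound DNA alongside that from living cells. Inhibitor removal and silica washes lose some DNA, while residual iron can inhibit PCR, but these mainly affect yield. Primers and gene copy number favour certain taxa. Such biases could shift percentages and rankings, but would hardly make unrelated communities share twelve abundant genera, and the mock community argues against gross technical distortion.

The results would therefore support a shared core of twelve abundant bacterial genera across the three transects, together accounting for about 60% of recovered 16S sequences. This extends to the site's duricrust insofar as the transects represent it. It does not establish equal cell numbers, activity, identical strains or a shared rare community. Comparing the denoised sequence variants within those genera would show whether the similarity also holds at finer resolution.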